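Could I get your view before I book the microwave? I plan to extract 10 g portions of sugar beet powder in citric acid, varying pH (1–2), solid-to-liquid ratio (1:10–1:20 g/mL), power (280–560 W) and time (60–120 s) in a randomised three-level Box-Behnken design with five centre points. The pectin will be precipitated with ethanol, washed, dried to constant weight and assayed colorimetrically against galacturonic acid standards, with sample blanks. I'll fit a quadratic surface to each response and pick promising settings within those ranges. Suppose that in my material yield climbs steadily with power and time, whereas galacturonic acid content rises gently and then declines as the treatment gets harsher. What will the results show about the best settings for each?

You should get two different best settings. Yield will be highest at or near 560 W and 120 s, while galacturonic acid content will peak under milder conditions, at intermediate power or time.

For yield, a steady climb gives positive linear terms for both factors, so the fitted surface rises to the edge of your range. That identifies the best setting you have covered, although the true maximum may lie beyond it. For galacturonic acid, a rise and fall gives negative curvature, probably with a power-by-time interaction, because a short, strong treatment can resemble a longer, gentler one. You may well see a ridge of similarly good settings. Chemically that makes sense, since harsher extraction releases more material but also degrades pectin and brings other components into the precipitate.

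I do ask myself whether a quadratic through only three levels could put the optimum in the wrong place. It could if there were a narrow spike, a sudden collapse or several peaks between the levels. But you are describing one steady rise and one gentle hump over twofold ranges of power and time, which a quadratic approximates well. Some asymmetry might shift the fitted peak a little, but near a broad maximum that costs very little galacturonic acid. You are also staying within your ranges, and the five centre points give you the pure error for a lack-of-fit test. I would keep the design.

With four factors, that comes to 29 runs. The best pH and liquid ratio will have to come from the data, since your assumed trends do not fix them. Overlay the two contour plots, choose the highest yield that still meets your galacturonic acid requirement, and run that setting in triplicate as the usual confirmation. Go ahead and book the microwave.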